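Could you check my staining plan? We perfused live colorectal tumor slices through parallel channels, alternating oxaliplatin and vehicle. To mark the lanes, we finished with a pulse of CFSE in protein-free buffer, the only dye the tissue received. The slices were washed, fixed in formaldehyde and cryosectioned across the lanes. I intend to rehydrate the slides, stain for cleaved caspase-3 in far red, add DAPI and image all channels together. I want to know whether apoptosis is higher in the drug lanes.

Go ahead as planned. Rehydration is a concern when lanes are marked in live tissue with Hoechst or SYTOX Green. Those dyes bind noncovalently and can spread to all nuclei once a section is wet, so their pattern must be imaged dry first. Your marker is CFSE, which attaches covalently to cellular proteins and will stay with them in buffer. DAPI does no harm because it plays no part in locating your lanes. Stain, mount and image everything together, define the lanes from CFSE, and compare the caspase-positive fraction of tissue area in equally sized drug and vehicle strips.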